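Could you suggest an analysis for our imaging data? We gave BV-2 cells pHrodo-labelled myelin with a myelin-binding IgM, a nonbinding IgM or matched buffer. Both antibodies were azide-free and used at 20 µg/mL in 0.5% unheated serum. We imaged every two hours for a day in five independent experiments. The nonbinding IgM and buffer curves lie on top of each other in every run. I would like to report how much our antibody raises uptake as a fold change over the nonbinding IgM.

Your proposed fold change is appropriate. It would mislead if the nonbinding IgM pushed uptake below the buffer level, because a smaller denominator can make even an inactive antibody look stimulatory. Your two control curves coincide throughout every run, so the nonbinding IgM represents basal uptake here.

1. Subtract background fluorescence and calculate each well's area under the curve over the full 24 hours.
2. Average the replicate wells for each condition within an experiment.
3. Divide the myelin-binding IgM value by the nonbinding IgM value, giving five ratios.
4. Take their natural logarithms and calculate the mean and standard deviation, s. The 95% interval is the mean ± 2.776 × s/√5.
5. Exponentiate the mean and both limits to obtain your fold change and its interval.

If the lower limit exceeds 1, report that your antibody increases the uptake signal beyond that seen with nonbinding IgM. Include the buffer curve in the figure so that readers can see the agreement. You need no correction or replacement control.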